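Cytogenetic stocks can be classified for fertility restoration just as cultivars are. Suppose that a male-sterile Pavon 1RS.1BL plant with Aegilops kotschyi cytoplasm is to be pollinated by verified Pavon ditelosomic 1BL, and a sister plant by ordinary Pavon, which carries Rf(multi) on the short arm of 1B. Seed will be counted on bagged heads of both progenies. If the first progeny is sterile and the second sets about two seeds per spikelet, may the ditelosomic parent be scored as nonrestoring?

It may. The reason for hesitating over a sterile testcross applies to pollen parents that contribute an intact 1B. Certain bread wheats and spelts give almost no F1 seed with this tester, although that chromosome restores at the usual single-copy level after a backcross to the maintainer. Such parents need the extra generation before they are classified.

A ditelosomic 1BL stock has only the long arms of chromosome 1B. The tester also lacks the short arm, having rye 1RS in its place. Their offspring therefore receive the Rf(multi) region from neither side. Backcrossing to the 1RS.1BL maintainer cannot supply it, and no change of background can bring an absent gene into action.

The cross with ordinary Pavon completes the argument. It shows that, in essentially the same background and under the same conditions, a single complete 1B is sufficient for restoration. Grow the two progenies together, bag their heads before anthesis, and count seeds per spikelet in the usual way. With the supposed result, score ditelosomic 1BL as nonrestoring directly from the F1.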